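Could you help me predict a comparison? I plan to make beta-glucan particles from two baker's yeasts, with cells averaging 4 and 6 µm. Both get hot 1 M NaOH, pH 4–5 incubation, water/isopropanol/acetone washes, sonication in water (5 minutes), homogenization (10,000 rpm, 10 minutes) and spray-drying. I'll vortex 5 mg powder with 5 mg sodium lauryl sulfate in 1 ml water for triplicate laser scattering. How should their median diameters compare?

A yeast cell entering hot 1 M NaOH dies almost immediately, so it has no opportunity to grow, bud or remodel its wall. Over the following minutes it loses membranes, protein and much of its mannan, and the acid incubation removes further material. What survives is the insoluble glucan network, a hollow shell that retains roughly the outline of the cell. Isopropanol and acetone then dehydrate and wrinkle it, while the return to water lets it swell again. Shells from both yeasts should respond similarly.

Next, the shell meets sonication and homogenization. Fragmentation could erase the size difference, but it would have to break a large share of the shells. An empty, porous, flexible wall is difficult to tear, and these brief treatments should mainly separate it from its neighbours.

The more serious risk comes in the spray dryer, where the shell spends seconds in a shrinking droplet and may be pressed against others. If those contacts survived resuspension, the instrument would measure clusters whose size reflected atomization. To dominate a volume-weighted median, however, clusters would need to hold around half the material. Here the feed has just been dispersed, spray-drying avoids forming a hard cake, and the powder is vortexed in 0.5% sodium lauryl sulfate, which aids wetting and separation. Some doublets and a coarse tail are plausible, but they are unlikely to erase a 50% difference in diameter. By measurement, most shells should be rehydrated and still reflect their parent cells.

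The 6 µm yeast should therefore give the larger median diameter, by a factor of roughly 1.5. Rough expectations are 3–4.5 µm for the smaller yeast and 4.5–6.5 µm for the larger, with shrinkage and volume weighting making the absolute values less certain than their order. A quick microscope check of the measured suspension would confirm that single shells predominate.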